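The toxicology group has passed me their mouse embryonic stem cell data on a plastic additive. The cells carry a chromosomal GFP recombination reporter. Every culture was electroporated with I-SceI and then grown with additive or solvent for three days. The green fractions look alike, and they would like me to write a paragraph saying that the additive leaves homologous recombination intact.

I can't write that yet. If the additive produces fluorescence by itself, less repair plus more background could look like no effect. I know of little evidence on how often chemicals do this, so I'll check directly with additive and solvent cultures lacking I-SceI, exposed exactly as before.

Matching baselines would justify the original reading. An appreciable rise would make it uninterpretable, since I can't assume the signals simply add. I would then measure repair of pre-cut, non-replicating plasmids against intact counterparts in each condition, remembering that plasmids lack native chromatin.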